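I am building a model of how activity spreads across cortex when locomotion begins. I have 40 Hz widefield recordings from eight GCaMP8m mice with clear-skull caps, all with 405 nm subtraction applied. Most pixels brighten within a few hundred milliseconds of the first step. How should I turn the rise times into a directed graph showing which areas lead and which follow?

Those clear-skull caps mean your earliest signal may partly reflect blood. Even calcium-insensitive GFP can brighten abruptly and then fade during running, and violet subtraction cannot be assumed to cancel this, so your arrows could trace vascular timing. First record GFP mice with matching caps, expression and running speeds, using the same optics and analysis. Fit latencies to the approximate GCaMP-minus-GFP difference, only where it is clearly positive. Glass windows should eliminate most of the abrupt component, though fading persists. This rests on sparse evidence, so verify it in those controls.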